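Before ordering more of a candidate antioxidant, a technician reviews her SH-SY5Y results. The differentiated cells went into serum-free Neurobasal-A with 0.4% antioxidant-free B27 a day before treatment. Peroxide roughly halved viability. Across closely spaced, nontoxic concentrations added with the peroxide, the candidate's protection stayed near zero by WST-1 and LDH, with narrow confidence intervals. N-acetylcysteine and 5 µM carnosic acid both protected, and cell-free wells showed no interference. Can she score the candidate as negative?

**1. When might a negative in this assay reflect the culture conditions?**

That concern arises when cells are treated in DMEM with 1% serum, which can hide protection visible in Neurobasal-based medium. N-acetylcysteine protects in both, so it cannot settle the matter. A negative obtained only in DMEM calls for a retest after a day in Neurobasal-A with antioxidant-free B27.

**2. Does she need that retest?**

She does not, because her cells were already in that medium. Rescue by carnosic acid also confirms that her plates could reveal a medium-sensitive protectant at this injury level. The ordinary reading of her data is correct.

**3. What should she report?**

For each readout, she should calculate 100 × (candidate with peroxide − peroxide alone) / (vehicle − peroxide alone) and give the confidence interval. She can then score the candidate as negative and drop it from this screen. The finding applies to the concentrations, cells, medium and peroxide challenge tested, and leaves other neurons and other insults untested.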